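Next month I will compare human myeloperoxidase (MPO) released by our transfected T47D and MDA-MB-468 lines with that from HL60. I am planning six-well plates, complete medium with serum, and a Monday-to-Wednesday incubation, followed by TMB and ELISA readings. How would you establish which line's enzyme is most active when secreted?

Hydrogen peroxide in culture medium destroys MPO activity for good, even in serum, while the protein still registers by ELISA. Lines suffer unequally, which can scramble your ranking.

Put catalase in every well on Monday, with 0.5 µM as a provisional dose. Its protection is established for HL60 and T47D, and backed by working experience for MDA-MB-468. Change to fresh catalase medium on Tuesday, and add 50 nM at Wednesday's collection. Then bind the MPO to antibody-coated wells, rinse away the peroxide-consuming catalase, develop with TMB, and divide by separately measured antigen.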